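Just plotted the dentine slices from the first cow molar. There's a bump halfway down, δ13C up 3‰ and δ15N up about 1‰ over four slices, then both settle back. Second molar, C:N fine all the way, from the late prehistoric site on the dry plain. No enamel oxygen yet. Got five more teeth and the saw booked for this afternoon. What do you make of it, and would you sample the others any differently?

My best bet is a summer of C4 grazing, since the second molar crown forms over roughly the first year. Millet fodder could look identical, but the nitrogen rise needn't mean manure, as wild dryland C4 herbs can exceed C3 herbs in δ15N. That varies by place, so check local plants or wild herbivores. Weaning usually lowers δ15N, and starvation wouldn't explain that carbon rise.

Keep this afternoon's booking, with a few adjustments:

1. Save an intact enamel strip from each tooth before demineralising, including the first if possible. Enamel carbon peaking with high δ18O would support summer grazing, while a peak at low δ18O suggests winter fodder.
2. Keep your slice width, recording distances from the enamel-root junction and avoiding cementum and secondary dentine.
3. Archive half of each tooth, and prioritise lightly worn ones. A third molar from the same jaw would show whether the bump recurs in the second year.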